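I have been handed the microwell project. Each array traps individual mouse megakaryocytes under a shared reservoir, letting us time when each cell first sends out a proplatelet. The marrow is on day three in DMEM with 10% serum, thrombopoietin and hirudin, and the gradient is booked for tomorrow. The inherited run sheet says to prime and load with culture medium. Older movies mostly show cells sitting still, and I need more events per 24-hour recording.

I should load tomorrow's cells in warm, serum-free DMEM, immediately after the gradient and a gentle serum-free wash. That goes for the priming liquid and reservoir too, or I will simply put the serum back.

Trapping a cell does not alter its need to be in G1 to extend proplatelets. The run sheet's medium favors cycling, while starvation apparently holds cells in G1. Tonight's flask stays in serum, though, because I want polyploidization to finish. I can omit hirudin from the arrays, as starved marrow cells manage without it.

I will capture frames at least hourly and compute 100 × megakaryocytes with proplatelets / all megakaryocytes loaded, logging deaths and escapes separately. A final tubulin stain will verify the beaded extensions.

Other groups' findings are mixed, so I need my own comparison: three or more preparations, each divided between separate serum and serum-free arrays at equal thrombopoietin. I will also keep the serum arrays for interpreting onset times, since I am deliberately changing the cell cycle.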